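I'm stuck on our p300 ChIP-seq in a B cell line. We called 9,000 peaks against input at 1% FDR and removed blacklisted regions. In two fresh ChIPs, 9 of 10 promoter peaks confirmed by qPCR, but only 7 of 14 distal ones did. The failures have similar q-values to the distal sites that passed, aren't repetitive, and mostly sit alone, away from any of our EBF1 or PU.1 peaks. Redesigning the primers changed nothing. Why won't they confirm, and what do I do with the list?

They are probably false calls in closed chromatin, since real p300 enhancers in B cells are usually open and carry EBF1 or PU.1. A q-value measures enrichment in that library, not reproducibility.

Overlay DNase-seq or ATAC-seq regions from your line or closely related B cells. If the failures are mostly closed and the confirmed sites open, keep only peaks whose best 250 bp overlaps an open region. You will mainly lose distal peaks. Save them as unconfirmed, since some may be real, and check the filter by qPCR on about ten new sites from each set.

If accessibility doesn't separate them, inspect the failures' reads. Duplicate stacks suggest PCR jackpots, so deduplicate and call again. Sparse input calls for deeper input sequencing. Well shaped peaks suggest contamination from another ChIP, so compare them with libraries prepared alongside yours and look for another factor's motif. If original ChIP DNA remains, qPCR it: enrichment only in the library implicates library preparation.

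For a firmer list, sequence both fresh ChIPs with matched input and also require IDR at 0.05. EBF1, PU.1 or H3K27ac overlap adds support for distal peaks.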